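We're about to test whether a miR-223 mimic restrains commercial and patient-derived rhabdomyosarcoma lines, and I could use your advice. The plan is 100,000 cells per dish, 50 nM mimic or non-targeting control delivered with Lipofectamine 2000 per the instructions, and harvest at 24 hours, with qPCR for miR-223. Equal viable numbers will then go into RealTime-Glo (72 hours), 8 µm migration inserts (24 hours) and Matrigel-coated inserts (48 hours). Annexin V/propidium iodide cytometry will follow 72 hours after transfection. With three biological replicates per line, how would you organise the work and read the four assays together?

Let's follow the mimic first. It enters in lipid complexes, which can stress cells, especially patient-derived ones. But our control receives the same lipid and RNA dose, and we reseed equal viable numbers, so shared toxicity should not create a mimic-specific effect. It would have to leave the controls largely dying or immobile to spoil the comparison, which is unlikely under standard conditions and would be visible.

Some mimic then reaches Argonaute, while much stays in endosomes. Our qPCR counts both, so a large rise confirms delivery without measuring the active dose. The active fraction usually lasts several days, enough for this schedule.

Next we follow the cells. Those that die or stop dividing leave fewer to count beneath an insert, which could resemble reduced movement. We can size that from our own growth curves: a 10% viability deficit would hardly explain 60% fewer crossing cells, whereas similar deficits might. Dying cells also float, so we pool the medium with the attached cells for cytometry.

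We can go ahead as planned, with paired mimic and control transfections for each replicate and enough dishes for all assays. At 24 hours we take RNA and seed RealTime-Glo and both inserts, leaving parallel dishes for Annexin. Counting from transfection, migration ends at 48 hours, invasion and Annexin at 72, and RealTime-Glo at 96. We therefore compare migration with the 24-hour luminescence reading, and invasion and Annexin with the 48-hour reading, always against each line's own control. Lower luminescence with more Annexin-positive cells supports apoptosis, while lower luminescence alone suggests slower growth or metabolism. Fewer crossing cells, beyond the viability deficit, supports reduced motility, and a further loss through Matrigel suggests an additional effect on invasion.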